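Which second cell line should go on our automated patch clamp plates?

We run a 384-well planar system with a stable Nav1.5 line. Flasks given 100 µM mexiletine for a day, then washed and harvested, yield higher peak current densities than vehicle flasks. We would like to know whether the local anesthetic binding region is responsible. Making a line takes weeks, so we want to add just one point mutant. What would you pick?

The usual pick is F1760A, because it weakens acute block, but it can still gain current after a day in mexiletine. You could therefore dismiss the binding region wrongly, however many wells you record.

Build Y1767A, which is expected to lose the gain. Docking suggests that, in conformations the channel may adopt during trafficking, Y1767 faces a side opening of the pore. Neutral mexiletine could bind there without reaching F1760.

Divide each culture into drug and vehicle flasks for 24 hours, wash thoroughly, and put both lines under both treatments on every plate. Use about 15 mM external sodium and hold near −140 mV, checking full availability. For each line, divide treated by vehicle peak current density. Look for a ratio above one in wild type and near one in Y1767A, and test the line-by-treatment interaction with wells nested within independent cultures.

The evidence for this choice is limited and includes no direct binding measurements. Check the mutant's baseline expression and gating, since defects in either could also remove the response.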